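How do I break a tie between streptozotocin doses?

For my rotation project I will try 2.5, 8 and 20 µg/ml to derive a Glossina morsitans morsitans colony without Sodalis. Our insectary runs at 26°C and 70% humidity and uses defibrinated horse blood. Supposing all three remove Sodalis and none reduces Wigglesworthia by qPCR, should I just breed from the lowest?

Even your lowest dose is sterilising. Across that whole range the ovaries waste away and no larvae are deposited after cycle one. Wigglesworthia density remains normal, so a tie on that measurement tells you nothing about which cage will keep breeding.

The concentration that preserves fecundity while yielding cleared offspring is 0.5 µg/ml, supplied continuously. Don't assume that a compromise such as 1.5 is safe.

You can start at emergence, dose all three weekly meals, and mate the females when three to four days old, continuing treatment afterwards. Follow larval output per surviving female alongside untreated flies until at least the second cycle is complete, as that is when sterility would show.

Hold each cycle's pupae separately. Look for Sodalis in the offspring by qPCR and microaerophilic culture, including untreated positive controls, and compare their other symbionts, per host genome, with age-matched flies. Cleared cohorts can then be intercrossed off the drug and checked fortnightly.

Replace your three treatments with one group at 0.5 µg/ml and one untreated group.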